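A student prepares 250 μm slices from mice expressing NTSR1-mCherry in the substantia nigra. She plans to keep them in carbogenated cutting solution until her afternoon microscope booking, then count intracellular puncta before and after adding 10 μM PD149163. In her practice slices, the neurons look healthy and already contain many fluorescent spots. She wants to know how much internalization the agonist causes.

**What should she change?**

She should recover and hold slices in 1 μM SR48692, a reversible antagonist, switching to drug-free ACSF only for baseline imaging and stimulation.

**Why is resting alone insufficient?**

Slicing probably releases neurotensin, so even healthy neurons internalize receptors early, raising baseline counts and shrinking the apparent response. The evidence is qualitative, so she should also try unprotected slices alongside.

**Will leftover antagonist spoil the experiment?**

At 10 μM, PD149163 should still produce clear internalization within 15–30 minutes. Carryover could, however, distort potency, onset or low-dose measurements.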